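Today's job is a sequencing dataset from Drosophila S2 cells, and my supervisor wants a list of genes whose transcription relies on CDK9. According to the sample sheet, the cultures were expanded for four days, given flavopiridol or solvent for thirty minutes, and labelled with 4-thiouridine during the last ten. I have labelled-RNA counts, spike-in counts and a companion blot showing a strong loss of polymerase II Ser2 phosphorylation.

These counts come from RNA made just before harvest, so I need to know the cells' state then. After days of dosing, phosphorylation might have returned despite fresh drug, and within a day transcripts might have rebounded even without its return. I would then want early and final measurements of both.

Here, exposure lasted half an hour and the blot confirms inhibition, so slow adaptation is not a concern. I'll normalise to the spike-ins, run the usual drug-versus-solvent comparison, and list the reduced genes as candidates for CDK9 dependence.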